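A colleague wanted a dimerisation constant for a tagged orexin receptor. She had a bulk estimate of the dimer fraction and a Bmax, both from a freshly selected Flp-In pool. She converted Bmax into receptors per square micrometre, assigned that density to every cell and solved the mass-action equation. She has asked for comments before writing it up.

Using one density is customary for Flp-In cells, but targeted integration and selection don't make a pool behave like a clone. Depending on the receptor, some cells may have none detectable while others are crowded, which would make her overstate dimer affinity. She should refit at the same overall mean with 0%, 25% and 50% negatives and lognormal expressers at coefficients of variation of 0.35 to 1.5, summing dimers across cells. These values only probe sensitivity. If the constant moves materially, she needs single-cell staining, with parental controls, before reporting it.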